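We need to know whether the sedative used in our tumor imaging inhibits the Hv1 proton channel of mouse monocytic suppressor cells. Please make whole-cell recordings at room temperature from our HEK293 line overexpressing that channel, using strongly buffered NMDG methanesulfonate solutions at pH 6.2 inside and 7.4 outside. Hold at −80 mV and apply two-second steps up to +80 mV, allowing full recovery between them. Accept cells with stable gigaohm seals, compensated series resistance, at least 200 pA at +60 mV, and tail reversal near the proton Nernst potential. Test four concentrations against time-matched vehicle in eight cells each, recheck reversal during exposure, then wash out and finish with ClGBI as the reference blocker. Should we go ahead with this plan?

My main concern is whether drug-treated cells would differ from vehicle cells in their proton gradient. Many sedatives are weak bases, and the neutral form could cross the membrane, take up protons in the acidic interior and raise its pH. That would reduce the driving force and shift Hv1 activation positive, imitating reversible inhibition. Strong buffering limits this, however, and the plan rechecks reversal during exposure. Reversal should sit near −70 mV and move about 6 mV for each tenth of a pH unit, so I am fairly confident that a substantial artifact would show itself.

Large currents during two-second steps can also deplete internal protons, and an inhibited cell would deplete less than a vehicle cell. That could blunt the apparent block, but buffering and full recovery between steps should keep it modest. Series resistance error would act in the same direction and is already compensated. Rundown is shared by the time-matched vehicle cells, with washout providing a further check.

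Leak or endogenous currents seem unlikely to pass for Hv1, given the largely impermeant ions, the seal and reversal criteria, and the final ClGBI application. Because ClGBI comes last, it cannot contaminate the sedative measurements. HEK293 cells at room temperature do differ from suppressor cells in a warm mouse, and potency or indirect regulation may differ with them. That limits how far I would extend the result, but this preparation suits the question of whether the drug acts on the channel.

Yes, I would go ahead as written. A concentration-dependent loss of current beyond vehicle, with stable reversal and recovery on washout, would support inhibition of Hv1, while an unchanged current that ClGBI then blocks would be a credible negative over the concentrations tested.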